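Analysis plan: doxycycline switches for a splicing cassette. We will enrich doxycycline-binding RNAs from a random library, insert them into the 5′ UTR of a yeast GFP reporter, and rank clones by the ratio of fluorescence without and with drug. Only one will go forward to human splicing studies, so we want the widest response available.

Capture-SELEX will be our default because it yields far more switching clones than column SELEX. However, in at least one doxycycline library screened in yeast, it leaves a strong regulator too rare to find, probably because that aptamer hybridises poorly to the capture oligonucleotide.

We will therefore load separate bead portions with equal amounts of two labelled RNAs: a known aptamer whose docking sequence is paired internally, and a good binder of the beads. If loading is similar, we will expand capture. If the folded aptamer loads much worse, we will add column SELEX and screen its late pools clone by clone, however inactive they look.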